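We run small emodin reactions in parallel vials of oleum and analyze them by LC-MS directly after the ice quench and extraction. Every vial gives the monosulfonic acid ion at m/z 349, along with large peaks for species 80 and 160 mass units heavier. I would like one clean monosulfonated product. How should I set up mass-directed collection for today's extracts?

Delay collection, since those heavier species are your product's precursors. Outside oleum, emodin's second and third sulfonic acid groups detach, and no disulfonated isomer lingers, so an early chromatogram understates what you can recover. Evaporate the extracts without neutralizing them and stir each in acetonitrile/hexane at ambient temperature. Expect essentially one monosulfonic acid after roughly three hours. Verify this in your vials by injecting samples of each layer and any precipitate at one and three hours, with an internal standard. Collect once the heavier peaks have disappeared and the target has grown.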